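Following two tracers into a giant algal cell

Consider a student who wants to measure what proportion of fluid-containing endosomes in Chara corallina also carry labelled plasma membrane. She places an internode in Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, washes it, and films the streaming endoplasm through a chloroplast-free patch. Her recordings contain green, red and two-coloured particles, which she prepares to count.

A direct count may seriously understate how much the tracers travel together. Dyes that enter the bath simultaneously need not emerge from the wall simultaneously, and vesicles made during the lag receive only one label. Nearly complete overlap can thus appear to be little better than half.

The remedy is to stop endocytosis with cold while both dyes diffuse inward. After ten minutes of chilling, the cell is incubated on ice for 45 minutes in a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64. It is washed ice-cold for about ten minutes, checked for the absence of internal puncta, and returned to room temperature for about 40 minutes. Rapid scanning keeps the channels aligned. Overlap is the number of two-coloured particles divided by all those containing Alexa.

Because the wall explanation has little direct support, warm and cold loading should be compared at one chase time. A mismatch that cold loading removes is probably an effect of staining or detection. One that remains suggests sorting only after longer loading brings no further gain and detection limits have been checked.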